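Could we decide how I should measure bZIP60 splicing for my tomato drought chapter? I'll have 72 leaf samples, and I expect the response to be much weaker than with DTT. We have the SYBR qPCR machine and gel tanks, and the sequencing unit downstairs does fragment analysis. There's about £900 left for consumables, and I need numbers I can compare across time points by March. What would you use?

I'd use SYBR qPCR, because a spliced-specific assay should detect a weak drought response better than fragment analysis, where the unspliced product dominates.

- Design one primer across the spliced junction, and a separate pair for total bZIP60.
- Check efficiency (90 to 110%) and specificity using DTT-treated leaf cDNA and cloned unspliced template.
- Report spliced relative to total, and check total against two drought-stable reference genes.
- Spread time points across plates, with the same calibrator cDNA on each.

Four assays in duplicate need about 600 reactions of 10 µl. Allow roughly £300 for mix and £300 to £400 for DNase and reverse transcription, which leaves little for extraction kits.

Pilot your driest and watered samples first. If junction primers keep amplifying unspliced template, switch to fragment analysis with FAM-labelled flanking primers. In that case, run genomic DNA alongside and subtract its background, because flanking PCR can give a small spliced-size peak from unspliced template alone, mimicking a weak response.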